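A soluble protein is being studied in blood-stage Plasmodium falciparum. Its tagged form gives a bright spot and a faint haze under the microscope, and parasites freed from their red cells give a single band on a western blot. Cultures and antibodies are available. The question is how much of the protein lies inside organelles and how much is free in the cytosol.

Inhibiting PfATP4 with KAE609 makes cholesterol accumulate in the parasite plasma membrane, so saponin can release cytosol. If a fraction f of the target is organellar and a fraction e of its cytosolic pool escapes, the pellet retains R = f + (1 − f)(1 − e).

Thus R equals f only when cytosolic escape is complete. Growth EC50 does not measure e, and aldolase reports only its own escape. Another enzyme can partly remain at 100 nM, looking organellar, yet leave completely at 1 µM while mitochondrial and apicoplast signals persist.

To maximize e, use synchronized 30–34 h trophozoites in normal-sodium medium and saponin verified to release aldolase only after drug treatment. Treat for 2 h with vehicle, 100 nM or 1 µM. Add saponin directly to 0.05%, wash twice in PBS and blot the pellets. Calculate R as target/EXP2 at 1 µM divided by target/EXP2 in vehicle, with EXP2 serving as the membrane reference.

If aldolase remains, check stage and saponin before raising the dose. The dose evidence covers one enzyme's isoforms, so confirm that R plateaus before equating it with f.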